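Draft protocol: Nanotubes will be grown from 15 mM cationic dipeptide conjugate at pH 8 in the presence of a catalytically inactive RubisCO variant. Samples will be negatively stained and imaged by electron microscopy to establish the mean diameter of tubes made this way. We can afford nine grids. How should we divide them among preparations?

Comments: The protein shares the solution with its scaffold's unassembled subunits, which can suppress catalysis even where the completed scaffold doesn't. Free dipeptide conjugate does so with RubisCO, and for activity work one would assemble the tubes, remove the monomer and then load.

This variant, however, has no activity to lose, and the measurement is a width. Monomer may well interact with it, but inhibition cannot change the answer. Keep the assembly as drafted, and spend the grids on variation between preparations.

1. Make three independent preparations.
2. Prepare three grids from each.
3. Measure tubes in randomly chosen fields.
4. Report the mean and spread of the three preparation averages.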